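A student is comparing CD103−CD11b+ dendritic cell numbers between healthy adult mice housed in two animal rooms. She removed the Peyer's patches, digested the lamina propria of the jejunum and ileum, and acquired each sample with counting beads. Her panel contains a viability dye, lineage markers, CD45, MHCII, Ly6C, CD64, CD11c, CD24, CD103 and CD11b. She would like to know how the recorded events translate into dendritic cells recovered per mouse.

Use the standard CD64-based gates and convert the events to cell numbers with the beads. The reason follows from what can enter the gate.

Every cell with the selected staining pattern contributes an event. The gate total therefore equals the dendritic cells plus any other cells sharing that pattern. Conventional macrophages express CD64 and monocytes express Ly6C, so both are removed beforehand.

In mouse colon, a second term remains. About 30% of the gate there is CD14+, a mixture of CD26+ dendritic cells and CD26− atypical macrophages lacking CD64, F4/80, CD88 and CX3CR1. Excluding CD64 retains those macrophages, and excluding CD14 loses those dendritic cells. Colonic counts consequently require both markers, with dendritic cells = gate total × the fraction in the two CD26+ populations.

These samples come from jejunum and ileum. Both CD14+ subsets are essentially absent from the healthy small intestine, so the extra macrophage term is close to zero and the gate total serves as the dendritic cell count. Proceed as follows.

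1. Select single, live, lineage-negative CD45+MHCII+ cells.
2. Remove events positive for Ly6C or CD64.
3. Select CD11c+CD24+ cells.
4. Draw the CD103−CD11b+ gate, placing its boundaries with staining controls, and record its events.
5. Record the bead events from the same acquisition. If a fraction f of the beads was acquired, approximately the same fraction of cells was acquired. Thus, cells in the tube = gate events ÷ f, where f = bead events ÷ beads added.
6. Divide by the fraction of the digest placed in that tube to obtain cells recovered per mouse.
7. Compare the rooms using matching intestinal segments, with each mouse as one replicate.

The existing panel is adequate. She needs no further staining or correction factor, and she can report the result as recovered CD103−CD11b+ dendritic cells.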